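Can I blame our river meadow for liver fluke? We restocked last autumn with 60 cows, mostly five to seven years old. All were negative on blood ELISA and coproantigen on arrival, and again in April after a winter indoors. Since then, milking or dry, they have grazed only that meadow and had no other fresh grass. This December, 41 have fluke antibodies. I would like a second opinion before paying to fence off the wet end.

Best answer: Yes, the meadow is implicated. Positive older cows can mislead when they carry untreated infection from their heifer years, which can apparently keep many of them seropositive for years. In that case you would need numerical antibody levels, faecal tests and some negative animals to follow before blaming a field.

Your cows, however, went out negative on both tests after months indoors, then seroconverted with only one source of fresh grass. They caught fluke there this season. Go ahead with restricting access to the wet ground, and plan treatment with your vet.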